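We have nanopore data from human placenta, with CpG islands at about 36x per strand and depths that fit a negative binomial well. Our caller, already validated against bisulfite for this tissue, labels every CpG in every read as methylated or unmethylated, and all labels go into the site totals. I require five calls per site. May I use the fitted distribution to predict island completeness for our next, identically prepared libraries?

All your labels reach the site totals, so call depth equals read depth, and you can use the fit. Coverage models become misleading when a confidence filter repeatedly rejects calls at the same difficult positions, leaving well-sequenced sites short of the minimum. Your pipeline has no such step.

Take the island mean and dispersion, evaluate the negative binomial probability of four or fewer reads, and subtract it from one. That is your expected completeness. Multiply by the number of strand-specific island positions to get the expected number reported.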